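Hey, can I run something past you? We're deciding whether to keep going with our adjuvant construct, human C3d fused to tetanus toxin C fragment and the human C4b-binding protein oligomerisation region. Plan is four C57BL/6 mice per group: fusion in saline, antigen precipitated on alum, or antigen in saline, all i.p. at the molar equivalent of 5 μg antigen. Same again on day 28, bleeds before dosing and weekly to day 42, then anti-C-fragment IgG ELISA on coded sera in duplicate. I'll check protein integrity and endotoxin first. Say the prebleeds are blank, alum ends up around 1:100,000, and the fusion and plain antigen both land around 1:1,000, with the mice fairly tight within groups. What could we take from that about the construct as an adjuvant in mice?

The decisive comparison is fusion against plain antigen, matched for antigen dose, route and schedule. Alum's hundredfold advantage shows that the mice respond and that the ELISA can detect enhancement.

The intraperitoneal route or this antigen could conceivably hide a benefit. However, intraperitoneal protein reaches lymphoid tissue well, and a titre of 1:1,000 leaves ample room for improvement. Another regimen might shift the result modestly, but nothing suggests it would close a hundredfold gap.

One difference that does not cancel is that fusion could mask or alter C-fragment epitopes, lowering titres measured against free antigen. It would have to remove most of the recognisable response to conceal alum-like activity, which is unlikely for intact protein. The fusion also relies on human components working in mice, which limits any explanation of why it failed.

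The supported conclusion is that this construct gives no useful adjuvant effect on IgG in these mice under this regimen. Four tight animals per group could miss a roughly twofold gain, but nothing approaching alum. That justifies stopping work on this version as a mouse adjuvant. It does not show that C3d fails generally or in humans, and pursuing that question would call for a mouse C3d version and a receptor-binding check in mouse serum.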